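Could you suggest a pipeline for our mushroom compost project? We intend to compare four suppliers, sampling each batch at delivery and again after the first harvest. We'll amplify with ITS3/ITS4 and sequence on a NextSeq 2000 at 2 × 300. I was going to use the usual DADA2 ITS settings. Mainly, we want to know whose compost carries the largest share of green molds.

Add one step ahead of everything else: run Trimmomatic in paired-end mode, with SLIDINGWINDOW:5:20, on all your raw reads.

Your green molds include Trichoderma, which the usual workflow can miss even in its own pure DNA. With fITS7/ITS4 on a MiSeq at 2 × 250, its reads have low-quality tails that defeat filtering and merging. Clipping them lifts merging from nearly zero to around 80%. That holds in mock mixtures and ant gardens. It remains to be shown for your compost, primers and instrument, but such a loss could make the moldiest supplier look cleanest.

Take the paired output, remove primers, and set filterAndTrim to truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Then denoise and merge.

To see the effect in your material, pick three samples that keep the smallest fraction of their raw pairs and one average sample, and compare trimmed with untrimmed results. Any genus that surges was being discarded. Should long variants drop out for lack of overlap, try lighter trimming or concatenating the mates first.

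Rank your suppliers on the trimmed results.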